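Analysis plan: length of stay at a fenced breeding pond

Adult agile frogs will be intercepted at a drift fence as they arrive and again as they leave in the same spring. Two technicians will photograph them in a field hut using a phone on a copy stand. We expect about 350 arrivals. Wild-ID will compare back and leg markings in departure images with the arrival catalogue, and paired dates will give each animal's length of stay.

Both arrival and departure photographs will show frogs submerged and held in one pose. A fixed stand cannot unfold legs, and drying and shading leave shadows from muscles and skin bumps that software treats as features. Water largely eliminates these shadows along with gloss, while restraint prevents the posture changes of swimming.

1. Each frog will be rinsed in a separate bath.
2. A plain container will hold enough clean, amphibian-safe water to cover it, renewed whenever debris or bubbles appear.
3. One technician will hold the ankles and briefly immerse the frog, back upwards. The hind legs will be drawn gently backwards, neither twisted nor fully extended, with the lower-leg markings uncovered.
4. The other will photograph the whole animal through calm water, with the phone parallel to its back, the flash disabled and an umbrella blocking direct light.
5. The best frame will receive whichever of several saved exposure curves shows the markings most clearly, since skin tone can shift within weeks.
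6. Images will be oriented identically, and the selection will cover body and legs, including fingertips rather than losing pattern.

The procedure rests on one population and essentially one camera, so we will validate it with our phone and software. Independently verified recaptures will be queried against a full-sized catalogue holding one true match each. The false rejection rate at rank k equals the number of true matches ranked worse than k divided by the number of true pairs queried. Its values at ranks 1, 10 and 20 will determine how many candidates observers inspect. We will examine failures for features matched on shadows or background, and include queries with no match to detect false acceptances.

Fragile animals will be photographed unrestrained in water, with at least ten candidates reviewed, because roughly one true match in five may then miss first place. For each confirmed pair, length of stay will be departure date minus arrival date.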